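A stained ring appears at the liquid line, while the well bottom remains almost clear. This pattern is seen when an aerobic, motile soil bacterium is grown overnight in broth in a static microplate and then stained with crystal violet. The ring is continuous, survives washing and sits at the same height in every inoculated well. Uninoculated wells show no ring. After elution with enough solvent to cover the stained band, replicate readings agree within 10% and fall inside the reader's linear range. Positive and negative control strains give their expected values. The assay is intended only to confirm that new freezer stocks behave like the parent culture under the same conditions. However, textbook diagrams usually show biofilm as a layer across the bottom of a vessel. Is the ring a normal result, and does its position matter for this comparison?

Yes, the ring is a normal result. Oxygen runs short at depth in static broth, so motile aerobes swim toward the surface and attach where air, liquid and plastic meet. Textbook diagrams usually depict a submerged surface, often with flowing medium supplying oxygen.

Its position doesn't matter for this comparison, because your solvent covers the band and the controls and replicates show the assay is working. Keep culture and elution volumes the same between runs, include the parent on each plate, and accept stocks that give the same ring and read within the parent's usual range.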